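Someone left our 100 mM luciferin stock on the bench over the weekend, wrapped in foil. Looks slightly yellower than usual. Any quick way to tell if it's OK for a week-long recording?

It's probably usable, but deeper yellow suggests some oxidation, so use fresh stock for precious samples. To check it in about an hour:

1. Dilute the suspect stock and a fresh or properly frozen one to your working concentration, usually 0.1 to 0.2 mM, in recording medium.

2. Add each to three or four matched wells of luciferase-expressing cells.

3. Read after 30 to 60 minutes at 37 °C.

If the signals agree within about 10 to 15%, go ahead with routine recordings, using one stock for every dish. Filter the finished medium at 0.22 µm, since contamination has a week to grow. Discard the stock if it's cloudy or clearly dimmer, as breakdown products can inhibit luciferase and adding extra won't reliably compensate.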